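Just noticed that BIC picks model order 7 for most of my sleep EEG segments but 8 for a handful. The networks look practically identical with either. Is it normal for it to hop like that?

Yes, that's normal. BIC has to pick a whole number, and when orders 7 and 8 score almost equally, small differences between segments tip it either way. Since the networks are practically identical, there's nothing to fix.

I'd use order 7 for every segment so that they're directly comparable, and state in the methods that BIC selected it for most segments and that order 8 gave essentially the same networks.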